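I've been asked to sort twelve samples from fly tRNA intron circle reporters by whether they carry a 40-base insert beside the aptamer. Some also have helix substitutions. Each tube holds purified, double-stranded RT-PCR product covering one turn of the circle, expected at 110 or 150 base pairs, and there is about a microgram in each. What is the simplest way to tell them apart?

Running out of material isn't a risk when I have a microgram and a lane needs a twentieth of that.

Sizing variants by migration does give me pause. On urea gels, a few substitutions can slow these RNA circles although the junction is unchanged, and one junction can yield two bands. The probable reasons are persistent folding or modified bases, which is why claims of altered cleavage need junction sequences.

Either explanation, though, requires the cellular RNA to be in the lane. My tubes contain linear DNA copies. They form ordinary duplexes whatever shape their templates had, and PCR doesn't reproduce RNA modifications. A 40-base-pair gap will therefore show up as a plain difference in size.

I'll load 50 ng of each on 3% agarose beside a 50-base-pair ladder and assign the inserts from band position.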